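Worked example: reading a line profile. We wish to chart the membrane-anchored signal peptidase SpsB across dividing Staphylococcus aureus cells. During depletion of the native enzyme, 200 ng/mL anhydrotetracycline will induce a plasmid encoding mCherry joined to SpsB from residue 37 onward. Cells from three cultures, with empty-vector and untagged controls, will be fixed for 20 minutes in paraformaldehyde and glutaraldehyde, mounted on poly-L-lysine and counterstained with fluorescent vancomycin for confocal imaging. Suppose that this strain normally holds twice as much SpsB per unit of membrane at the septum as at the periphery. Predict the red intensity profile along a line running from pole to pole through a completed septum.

Let's draw the native protein first. SpsB has a short cytoplasmic N terminus, a single transmembrane helix within roughly its first 30 residues, and a catalytic domain outside the membrane. A completed septum contains two membranes too close together for confocal imaging to resolve. With twice the density in each, a faithful reporter would give two polar peaks and a septal peak roughly four times as high.

Now we compare our construct with that protein. Besides adding mCherry, we have removed residues 1 to 36. That segment both directs SpsB to the membrane for export of its catalytic domain and holds it there. Neither mCherry nor the remaining sequence supplies a replacement, so the fusion should stay in the cytoplasm. Depleting native SpsB cannot restore targeting, and the fusion will not rescue the depletion, so the cells may also develop division defects.

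Could mCherry itself redirect the protein? It is largely monomeric and has no strong membrane affinity, so any such effect should be minor beside losing the anchor. Glutaraldehyde can add autofluorescence, but our identically fixed controls will measure that, and it should be modest against an induced fusion. Neither is likely to create the native pattern.

We therefore predict diffuse red fluorescence filling both daughter compartments. Along the line, it rises inside one pole, forms a broad hump, dips at the septum, forms a second hump and falls at the other pole. The dip coincides with the vancomycin peak and may be shallow because of optical blur. There will be no fourfold septal peak, and the profile tells us nothing about native SpsB enrichment. To chart that, we need mCherry fused to full-length SpsB with its anchor intact, checked for cleavage and for rescue of the depletion.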